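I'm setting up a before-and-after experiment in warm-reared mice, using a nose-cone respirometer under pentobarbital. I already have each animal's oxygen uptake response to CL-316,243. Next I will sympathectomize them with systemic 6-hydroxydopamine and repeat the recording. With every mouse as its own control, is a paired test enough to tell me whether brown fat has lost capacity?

Pairing cannot remove a bias that appears only after sympathectomy. Anesthesia may then blunt the response of normal fat, probably by limiting oxygen delivery. Switch to metabolic cages and record both sessions awake, repeating your first measurement. Acclimate for 90 minutes at 33 °C, inject saline to gauge handling, let the trace settle, and give CL (1 mg/kg subcutaneously). Compare sustained rises above baseline over roughly 40–180 minutes. Evidence for this bias is sparse, so verify any decline by respirometry of freshly digested brown fat alongside tissue from sham-treated mice.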